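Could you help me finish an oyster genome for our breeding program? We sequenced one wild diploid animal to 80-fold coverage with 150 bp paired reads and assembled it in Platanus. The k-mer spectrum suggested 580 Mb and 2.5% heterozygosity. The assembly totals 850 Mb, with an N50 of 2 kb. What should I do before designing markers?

Hold off on markers. Shattered heterozygous assemblies can gain about half their length in redundant scraps while dropping real sequence, so trimming to 580 Mb would only conceal the damage.

Align your reads to the contigs, remove duplicates, call variants, and calculate SNPs per base. Heterozygosity well below 2.5%, with depth below 80-fold, points to separated alleles. Local excesses of both suggest collapsed copies.

Then rerun with adjacent k-mer steps, since a single increment can decide the outcome. Repeat the check, and use a contiguous version that agrees with your spectrum.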